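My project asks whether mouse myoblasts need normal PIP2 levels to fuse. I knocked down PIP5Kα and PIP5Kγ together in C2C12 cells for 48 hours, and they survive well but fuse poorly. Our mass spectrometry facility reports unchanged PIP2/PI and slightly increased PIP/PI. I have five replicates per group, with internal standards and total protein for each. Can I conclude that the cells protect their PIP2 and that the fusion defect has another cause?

The customary reading treats PIP2/PI as PIP2 abundance, which fails whenever the treatment changes PI. Depleting both kinases can reduce PI in surviving cells. A parallel drop in PIP2 would then be invisible, and steady PIP would seem to climb. Evidence for this decrease is limited, so find out whether myoblasts show it.

Ask the facility for PI divided by its standard alone. Compare identically seeded cultures within each experiment, using protein to judge input. If the confidence interval excludes a shift that would alter your interpretation, keep the ratios.

If it does not, express each standard-corrected lipid per unit protein and calculate the controls' coefficient of variation (CV). You need approximately 16 × (CV/d)² replicates per group to detect a fractional change d with 80% power. Five can resolve a 20% loss only if the CV is about 11% or less.

With poorer precision, describe PIP2 as undetermined. Then test its dependence on PIP5K with a half-hour inhibitor dose series, monitoring PI and confirming with a second compound. For now, PIP2 loss remains a possible cause of poor fusion.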